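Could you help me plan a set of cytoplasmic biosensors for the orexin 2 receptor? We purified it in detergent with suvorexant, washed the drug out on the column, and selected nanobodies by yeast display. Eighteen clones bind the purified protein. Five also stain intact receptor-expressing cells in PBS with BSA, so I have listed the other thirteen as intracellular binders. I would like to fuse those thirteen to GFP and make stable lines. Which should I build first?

Restain before building anything, because your list may include extracellular binders. Some nanobodies selected against washed receptor bind cells only when a drug occupies the pocket, often the purification drug. Expressed in the cytoplasm, these would never meet their epitope.

Test all eighteen with vehicle, suvorexant, any ligand used during expression, orexin A, and two other dissimilar antagonists. Vehicle and suvorexant itself matter most, since even a close analog can fail.

Preincubate cells with 10 µM ligand for 30 minutes at 4°C. Add an equal volume of nanobody to reach 250 nM and leave for an hour. Maintain 5 µM ligand through washes, secondary staining, and acquisition, using more if that is below 100 times its Kd. Gate on a separate surface tag, and provisionally accept fivefold over receptor-negative cells given the same ligand.

A clone positive in any condition leaves the biosensor list. I cannot predict how many will, as the evidence comes from one receptor. Keep the rest unassigned, stain permeabilized cells, and build fusions first from those that show receptor-specific binding only after permeabilization.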